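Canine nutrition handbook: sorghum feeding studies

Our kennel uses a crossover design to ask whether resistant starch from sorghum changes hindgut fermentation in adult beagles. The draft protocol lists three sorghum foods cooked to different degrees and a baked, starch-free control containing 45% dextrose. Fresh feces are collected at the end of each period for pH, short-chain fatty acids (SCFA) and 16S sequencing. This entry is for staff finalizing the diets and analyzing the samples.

The priority is a control that keeps dogs well. This much dextrose can produce diarrhea, probably by drawing water into the bowel. The accompanying high pH, low SCFA and altered microbiota can be mistaken for a sorghum benefit.

1. **Replace the dextrose with digestible starch and pilot the food.** Use pregelatinized starch or a thoroughly extruded version of the recipe. Neither is guaranteed to be tolerated, and no safe dextrose level is established.
2. **Assay resistant starch in the finished foods.** Cooking changes it. Ground samples may misrepresent what reaches the colon, and glucose-based assays can read dextrose as starch.
3. **Review tolerance before any fermentation result.** Tabulate stool score, fecal dry matter, intake and weight change by diet. Aim for 3.5–4 on the scale of 1 (liquid) to 5 (hard). Collected mass is unreliable because runny stool gets lost.
4. **Calculate dry-basis SCFA as wet concentration ÷ dry matter fraction.** This accounts for water, although a diarrheic control remains invalid afterward.
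5. **Keep several resistant starch levels and test all pairs.** Suspect the control if the sorghum foods cluster together, equally far from it. Within roughly 0.5–2% resistant starch, total SCFA and microbiota may hardly differ.
6. **Read diversity beside clinical signs.** Shannon diversity can rise during diarrhea, so a higher value need not indicate health.
7. **Base conclusions on tolerated diets, analyzed separately.** Report any control diarrhea as the likely cause of its differences. If only one other diet was fed, the resistant starch effect cannot be determined. If a high-sugar control lacks stool records, state that diarrhea remains a likely explanation.

Laboratories disagree on these effects, so verify them against your own records. Normal control stools reduce the concern. A flat response across a narrow range, in foods also cooked differently, does not show that resistant starch is ineffective.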